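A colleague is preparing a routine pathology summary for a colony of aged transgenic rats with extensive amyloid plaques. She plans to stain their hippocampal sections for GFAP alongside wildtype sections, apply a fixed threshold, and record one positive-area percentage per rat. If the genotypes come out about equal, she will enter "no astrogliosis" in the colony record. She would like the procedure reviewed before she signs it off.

Equal percentages would not be enough for that entry. In plaque-laden mice, large GFAP-positive clusters can expand while overall coverage stays level or drops below wildtype. Even in mice, laboratories disagree, so for rats this is a risk that she should check in her own images.

She should keep her thresholded masks, remove the small objects with ImageJ's Analyze Particles, and measure coverage again, blind to genotype. Each rat then has a total and a clustered value for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.

The mouse cutoff of 1400 µm² applies to 40 µm DAB sections at 10× and is only a starting point here. She should also try half and double that value, at three close thresholds. If the direction is unstable, the masks and staining need attention first. Calling any clusters plaque-associated would take an amyloid co-stain.

If neither measure differs, she should confirm plaque load and sample size before making her entry. If clustered coverage is reliably higher, she should record evidence of focal astrogliosis and give both values.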